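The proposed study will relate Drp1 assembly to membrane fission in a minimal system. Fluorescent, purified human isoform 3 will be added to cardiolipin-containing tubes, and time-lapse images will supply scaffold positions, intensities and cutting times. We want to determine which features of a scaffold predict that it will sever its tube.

Movies will be eligible for analysis only if the probe, free of unlabeled Drp1, both binds membranes and shows lipid-stimulated GTPase activity. Fluorescent scaffolds alone are insufficient evidence, as is cutting by a mixture.

We exclude Alexa 488 maleimide labeling of native cysteines, which effectively abolishes stimulation. GFP is damaging at both termini, and probe performance varies from one laboratory to another, so every preparation will be qualified here after aggregates are pelleted.

Stimulation will be assessed by malachite green at 37 °C, using 1 µM protein and 1 mM GTP, with and without 100 µM lipid (25:75 cardiolipin:DOPC liposomes). Wild type will be the reference, joined by mock-labeled protein for dyes. Binding will be scored on washed tubes after a ten-minute incubation.

Our first candidate is C-terminal mEGFP, with N-terminal mEGFP and BODIPY-FL iodoacetamide as alternatives. The primary analysis will use 0.5 µM qualified fusion plus 0.5 µM unlabeled Drp1, with cutting compared against unlabeled protein at matched radii.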